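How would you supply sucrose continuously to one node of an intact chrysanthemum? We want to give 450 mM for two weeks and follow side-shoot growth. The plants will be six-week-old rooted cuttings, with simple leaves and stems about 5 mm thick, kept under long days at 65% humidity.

**Best answer:** You need to move a fairly concentrated liquid slowly, for a long time. If such a liquid crosses a porous bridge, it can dry enough to shed its solute on the way. The customary cotton wick would be that bridge, leaving your node short of sugar and making a real growth effect look weak or absent.

This is a suspicion for chrysanthemum, but in rose, sugar at 300 mM or higher can crystallize even on protected wicks, probably from evaporation. The answer there is direct immersion of a cut leaf rachis, at full strength.

With simple leaves, try the petiole. Cut off the blade at your node and instantly dip the stalk into a supported 1.5 mL tube of 154 g/L sucrose. Pilot this first, weighing against a plant-free tube to see whether solution is really taken up. Keep the stalk submerged, then trim 0.5 cm after a week and dip it again immediately.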